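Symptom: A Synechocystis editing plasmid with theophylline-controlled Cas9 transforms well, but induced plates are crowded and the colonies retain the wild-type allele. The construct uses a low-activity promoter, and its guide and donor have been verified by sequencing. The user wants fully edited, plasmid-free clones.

Keeping Cas9 expression minimal is the customary precaution, but it can leave too little after induction to edit about twenty chromosome copies. Rebuild with a strong promoter and a tight switch: Ptrc, its 5′ UTR, the constant region and riboswitch B. Avoid PconII and the weak, leaky riboswitch C. Evidence spans few loci, so confirm good uninduced transformation, heavy killing on 0.25 mM theophylline and edited survivors. If killing remains low, check the guide and look for escape mutations. Include PnrsB driving LVA-tagged MazF, then cure on nickel.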